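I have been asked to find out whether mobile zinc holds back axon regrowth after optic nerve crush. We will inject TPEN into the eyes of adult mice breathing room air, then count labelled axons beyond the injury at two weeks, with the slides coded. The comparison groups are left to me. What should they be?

I would be reading a drug's whole effect as the work of its best-known target. Anything else it disturbs gets silently entered under that name. Streptomycin, given to leaves to stop photosystem repair, also delays removal of a protective pigment, apparently indirectly, so pigment recovery has to be measured separately.

What needs separate attention here is copper. If removing it encourages regrowth, I would blame zinc for inhibition that belongs partly or wholly to another metal.

Given oxygen, TPEN extracts even tightly buffered Cu(I) by converting it to bound Cu(II), and I should assume a living retina allows this. Zinc-loaded TPEN won't help, because it loses the ability to capture either metal.

So I will run vehicle, TPEN, the cell-permeant Cu(I) chelator PSP-2, and PSP-2 preloaded one-to-one with Cu(I), after piloting each for retinal toxicity. Spare retinas will go for metal analysis. PSP-2 can itself promote regrowth in this model. If it does so in our mice and the loaded form doesn't, I will report copper's involvement and leave zinc's open.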